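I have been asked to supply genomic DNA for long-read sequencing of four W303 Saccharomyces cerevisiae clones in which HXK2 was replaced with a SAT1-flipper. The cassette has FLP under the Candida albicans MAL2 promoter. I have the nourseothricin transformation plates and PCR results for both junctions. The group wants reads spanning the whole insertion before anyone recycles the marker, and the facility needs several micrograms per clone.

Those reads depend on my collecting plenty of cells that still contain the insertion. Ordinarily I would start a flask of YPD with nourseothricin, but S. cerevisiae with this cassette grows poorly in selective liquid, although it grows on selective agar. Dropping the drug is risky too. The MAL2 promoter leaks even on glucose, so I could end up sequencing many loci that have already lost the marker.

I will therefore raise the biomass on plates. First I will streak the clones and their parent on YPD with 10 or 75 µg/mL nourseothricin, using a dose that stops only the parent. After two to three days at 28–30 °C, I will spread one colony per clone into several 2 × 2 cm patches on fresh selective agar. A day or two later, I can scrape them into water for extraction.

The broth problem is known only qualitatively, and I cannot predict my yield, so I will make spare patches. Before submitting the DNA, I will run PCR across the locus to look for the shorter excision product, since a mixture would still pass junction PCR.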